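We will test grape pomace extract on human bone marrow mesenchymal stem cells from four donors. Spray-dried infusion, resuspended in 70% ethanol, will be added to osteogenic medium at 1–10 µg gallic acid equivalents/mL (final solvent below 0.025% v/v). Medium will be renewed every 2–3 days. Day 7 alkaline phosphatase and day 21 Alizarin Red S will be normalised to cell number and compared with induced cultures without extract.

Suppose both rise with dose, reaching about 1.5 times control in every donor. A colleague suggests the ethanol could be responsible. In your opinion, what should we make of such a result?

Let's start with what we measure: phosphatase turning over a substrate, and dye binding deposited calcium. If the extract were inert, could ethanol raise both by half? Our ceiling of 0.025% is about 4 mM, with roughly a tenth of that at the lowest dose, and some evaporates between feeds. Ethanol can alter differentiation and oxidative stress, but generally at tens of millimolar, and often against bone formation. Even if solvent rises with dose, we would expect essentially flat curves from it alone.

Could the extract imitate the signal? Grape pigments absorb light and can stick to matrix, but we add only micrograms per millilitre and remove the medium before assaying. Residual colour is unlikely to add half the signal of an induced culture in two chemically different assays, two weeks apart.

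We should therefore read this as a modest, dose-dependent enhancement of osteogenic differentiation by the extract in induced cultures, consistent across our four donors. Matching ethanol in the controls is an easy way to close the question, but it is very unlikely to change the result. The credit goes to the extract as a whole, since gallic acid equivalents do not identify the active constituent.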